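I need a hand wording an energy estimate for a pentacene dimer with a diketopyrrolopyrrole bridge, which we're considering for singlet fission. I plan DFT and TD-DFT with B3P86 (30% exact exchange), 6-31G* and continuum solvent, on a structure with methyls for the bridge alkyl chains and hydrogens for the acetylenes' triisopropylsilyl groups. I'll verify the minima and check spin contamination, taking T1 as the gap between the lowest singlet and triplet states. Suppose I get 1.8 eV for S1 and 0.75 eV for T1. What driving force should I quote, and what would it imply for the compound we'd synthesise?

Picture the molecule just after it absorbs. Its excitation sits in the conjugated framework, its bonds adjust within a fraction of a picosecond, and the solvent settles over the next few picoseconds. It can then form a triplet on each pentacene if the singlet has enough energy. Your values give 1.8 − 2 × 0.75 = 0.3 eV to spare.

Would the real molecule notice the groups you trimmed? The alkyl chains mainly provide solubility, and methyls preserve the local substitution and most of the twist around the bridge. The silyl groups perturb the pentacenes slightly, but you keep the acetylenes that extend the conjugation. I would expect shifts of roughly 0.1 eV or less in S1 and less in T1, generally in the same direction. Erasing the margin would require S1 alone to fall by 0.3 eV or T1 to rise by 0.15 eV, so trimming is unlikely to change the conclusion.

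The molecule may also relax before splitting, so a vertical S1 overstates the available energy by roughly 0.1 eV, and any functional error in T1 counts twice. These limit the precision, but your energies are close to those of silylethynyl pentacenes, where fission is known to be roughly balanced to mildly downhill. They give no reason to expect a substantial barrier.

I would write: "Calculations on a truncated model give S1 = 1.8 eV and T1 = 0.75 eV, indicating that singlet fission is exoergic by approximately 0.3 eV, with the triplet-pair energy approximated as twice T1." State whether each energy is vertical or adiabatic, and allow a rough uncertainty of 0.2 eV. The full compound should meet the energetic requirement and is a reasonable one to synthesise. Its fission rate, yield and triplet lifetime will depend on coupling through the bridge and need measuring.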